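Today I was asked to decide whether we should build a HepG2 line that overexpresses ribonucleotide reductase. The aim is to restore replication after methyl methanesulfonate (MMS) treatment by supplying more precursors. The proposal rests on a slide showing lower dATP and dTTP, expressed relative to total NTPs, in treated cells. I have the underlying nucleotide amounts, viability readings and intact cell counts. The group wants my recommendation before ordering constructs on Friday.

The denominator is total NTPs, which MMS can roughly double or triple. That alone could explain the slide. With replication blocked and the reductase spared, I would actually expect some dNTPs to accumulate.

I'll keep the ratios only if summed NTPs track intact cell number. Otherwise, I'll compare each dNTP per intact cell, which also stops dead cells from mimicking a shortage. The literature is mixed on which pools rise, so I must check all four. Unless real depletion remains, I'll advise that these data don't justify the constructs.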